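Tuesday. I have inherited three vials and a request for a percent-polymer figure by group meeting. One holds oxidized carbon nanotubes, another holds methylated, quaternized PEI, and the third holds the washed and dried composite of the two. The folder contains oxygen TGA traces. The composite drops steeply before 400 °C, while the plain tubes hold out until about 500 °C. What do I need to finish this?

I'm tempted to subtract the traces, but coated tubes may burn with the polymer, and the plain-tube trace can't show that. I could end up claiming two or three times the real loading.

I'll submit all three vials for CHN and use their nitrogen percentages: polymer wt% = 100 × (N_composite − N_plain)/(N_QPEI − N_plain). That is the figure I'll present. Premature burning is only an inference, so I'll also see whether the drop greatly exceeds what this loading and the plain tubes together explain.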